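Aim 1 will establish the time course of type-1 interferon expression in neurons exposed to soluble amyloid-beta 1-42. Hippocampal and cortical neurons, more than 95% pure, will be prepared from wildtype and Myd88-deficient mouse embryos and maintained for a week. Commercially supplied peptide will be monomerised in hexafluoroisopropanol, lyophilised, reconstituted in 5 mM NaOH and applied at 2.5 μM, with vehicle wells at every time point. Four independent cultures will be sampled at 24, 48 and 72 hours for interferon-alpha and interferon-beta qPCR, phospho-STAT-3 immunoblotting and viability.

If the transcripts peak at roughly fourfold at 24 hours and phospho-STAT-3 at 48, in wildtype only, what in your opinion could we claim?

A wrong conclusion could arise from something in the peptide vial, which vehicle wells cannot reveal. Endotoxin is the obvious candidate. However, 2.5 μM is only about 11 μg/ml of peptide, so contamination at 1 EU/mg would deliver roughly 1 pg/ml to cultures with few responsive glia. Moreover, TLR4 induces interferon-beta mainly through TRIF, so complete dependence on Myd88 fits endotoxin poorly. Nor do short peptides activate innate receptors merely by being synthetic. Both explanations are unlikely, although a scrambled peptide would be a cheap confirmation.

Attribution is the other weak point. Residual glia could contribute to a fourfold rise, and STAT-3 also responds to Myd88-dependent cytokines such as IL-6. These possibilities limit the mechanistic detail without undermining the induction itself.

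The supportable claim is that soluble amyloid-beta 1-42 induces a modest, Myd88-dependent rise in type-1 interferon transcripts in neuron-enriched cultures, followed by STAT-3 phosphorylation, provided viability is comparable. Expression is highest at 24 hours among the times sampled, although the true peak could be earlier. The sequence is consistent with interferon signalling, but showing that interferon drives the phosphorylation would require IFNAR1 blockade or deletion.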